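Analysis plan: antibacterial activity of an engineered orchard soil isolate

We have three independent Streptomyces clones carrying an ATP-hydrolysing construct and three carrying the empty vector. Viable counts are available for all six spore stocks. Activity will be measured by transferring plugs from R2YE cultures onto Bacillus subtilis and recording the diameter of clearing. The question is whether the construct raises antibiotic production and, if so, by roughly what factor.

The primary comparison will start from 10³ viable spores per plate. A standard heavy lawn could induce production in the controls, probably through starvation, and so erase the contrast of interest. Because support for this is slight and inconsistent across laboratories, we will test it with additional plates at 10⁴ and 10⁵.

All 9 cm dishes will contain 20 mL of R2YE without added phosphate and be kept at 28 °C. Equally covered areas will be sampled at 48, 72 and 96 hours. We will select the condition where all clones grow reliably and control zones stay small, then confirm the comparison with fresh cultures. Strongly active controls will prompt a lower inoculum or earlier sampling.

Fold change will be estimated as 10^(Δd/b), where Δd is the engineered minus control diameter and b is the diameter gained per tenfold rise in extract concentration. This assumes similar active compounds. Dry biomass from parallel cellophane cultures will accompany each estimate.

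Equal zones will count as inconclusive until mycelium and agar extracts have been compared on one LC-MS instrument.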